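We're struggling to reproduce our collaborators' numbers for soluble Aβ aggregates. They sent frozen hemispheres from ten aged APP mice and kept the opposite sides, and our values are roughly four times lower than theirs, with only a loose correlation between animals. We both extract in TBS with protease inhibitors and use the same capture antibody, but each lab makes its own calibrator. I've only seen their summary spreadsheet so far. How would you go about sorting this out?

I'd suspect the calibrators for the fourfold offset and the extraction for the loose correlation, since a calibrator difference alone should preserve the animals' ranking. Homemade aggregate standards can give very different signals per unit mass.

First get their full protocol and raw plate data. Check animal IDs, dilution factors, units, normalisation and detection antibody. Then compare brain regions, buffer ratio, homogeniser, spin and whether they extracted fresh or frozen tissue. Harsher homogenisation or a slower spin can raise values considerably. A 16,000 g supernatant retains large aggregates that pellet at 100,000 g, probably including fragments of diffuse plaques, so different spins could contribute to both the offset and the loose correlation.

Next, swap calibrators and aliquots of all ten extracts on dry ice, and have each lab run both sets at two or three dilutions against both calibrators. If a common calibrator removes the offset, adopt one shared batch. If the labs agree on each extract but your extracts remain lower, the difference lies in the tissue or preparation, so split some minced tissue and compare protocols. If their spin is slower, first respin part of each of their extracts at your settings and see whether the gap closes. If identical extracts still disagree with a common calibrator, align detection reagents and diluents.

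Use low-binding tubes, mix extracts before sampling and match thaw counts throughout. Bear in mind that ten similar mice may span too narrow a range to correlate well. If absolute values never converge despite matched preparation, report both labs' results relative to a shared pooled brain extract.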